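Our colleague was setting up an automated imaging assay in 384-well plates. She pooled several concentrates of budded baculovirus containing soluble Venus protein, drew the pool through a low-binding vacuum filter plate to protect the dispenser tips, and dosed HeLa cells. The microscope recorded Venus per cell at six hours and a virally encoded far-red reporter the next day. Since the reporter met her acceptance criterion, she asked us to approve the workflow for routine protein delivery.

Approval should wait, because her criterion tests only DNA delivery. The vacuum plate pulls concentrated virus through a membrane, and such filtration can greatly diminish the free protein reaching cells with only a slight fall in titre. A low-binding surface is no assurance, as the suspected mechanism is mechanical damage to the envelope.

She should remove debris upstream, by passing clarified supernatant through 0.45 µm PVDF before concentrating it. The gently resuspended pellets should then be pooled aseptically and loaded into a sterile dispenser without the filter plate. A cultured sample will reveal whether a contaminated pool needs replacing.

The effect of her particular equipment is unknown, so she should divide a fresh pool into three. One share is pipetted by hand, another is filtered and then pipetted, and the last goes through the dispenser alone. After titration, each is imaged at an identical, non-saturating transducing dose per cell. Any treatment that dims Venus while preserving far-red expression is costing cargo. Cellular Venus should also become an acceptance criterion for every pool.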